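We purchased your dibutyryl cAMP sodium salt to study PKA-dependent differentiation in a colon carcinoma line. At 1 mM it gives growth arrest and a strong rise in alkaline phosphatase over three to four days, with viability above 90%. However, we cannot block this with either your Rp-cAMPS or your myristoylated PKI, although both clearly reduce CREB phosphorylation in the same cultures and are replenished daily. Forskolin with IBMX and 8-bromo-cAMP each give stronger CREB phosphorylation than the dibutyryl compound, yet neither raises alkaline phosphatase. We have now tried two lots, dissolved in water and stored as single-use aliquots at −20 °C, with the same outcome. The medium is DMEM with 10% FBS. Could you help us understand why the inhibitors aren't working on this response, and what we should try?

The likeliest explanation is that butyrate, rather than PKA, is driving the response. Esterases in serum and cells release butyrate from dibutyryl cAMP, and 1 mM can supply enough to inhibit histone deacetylases. Growth arrest and alkaline phosphatase induction are classic butyrate effects in colon carcinoma lines.

Your inhibitors appear to be working, since both reduce CREB phosphorylation. Forskolin with IBMX and 8-bromo-cAMP show that cAMP signaling alone is insufficient, which also argues against Epac. Another lot is unlikely to change anything.

I would compare 1 mM dibutyryl cAMP with sodium butyrate at 0.25, 0.5, 1 and 2 mM, keeping the same feeding schedule. Blot for acetylated histone H3 or H4 at 6 to 24 hours, and measure alkaline phosphatase per unit protein at days three to four. Include 8-bromo-cAMP as the negative comparison. If butyrate reproduces the response and dibutyryl cAMP raises acetylation, you have good evidence. An unrelated deacetylase inhibitor, such as trichostatin A at about 100 nM, would strengthen it, though watch for toxicity.

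If butyrate alone falls short, combine it with 8-bromo-cAMP, with and without PKI, to test whether the two pathways cooperate.

For further PKA work, use 8-bromo-cAMP or the PKA-selective 6-Bnz-cAMP, neither of which releases butyrate. For now, I would avoid describing this differentiation as PKA-dependent.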